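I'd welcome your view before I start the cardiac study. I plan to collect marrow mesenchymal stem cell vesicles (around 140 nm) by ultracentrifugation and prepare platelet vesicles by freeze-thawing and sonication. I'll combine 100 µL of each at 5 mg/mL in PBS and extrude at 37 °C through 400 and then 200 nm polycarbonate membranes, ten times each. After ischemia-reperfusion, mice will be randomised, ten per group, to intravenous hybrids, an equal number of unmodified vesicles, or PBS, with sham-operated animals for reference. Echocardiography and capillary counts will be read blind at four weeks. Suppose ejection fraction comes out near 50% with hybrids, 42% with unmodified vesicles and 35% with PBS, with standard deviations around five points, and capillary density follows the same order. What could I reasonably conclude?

The differences you describe are large relative to the scatter. With ten mice per group and standard deviations of five points, each difference has a standard error of about 2.2 points. The eight-point advantage of hybrids over unmodified vesicles has a rough 95% interval of 3 to 13 points, and the seven-point advantage of unmodified vesicles over PBS is also convincing. Infarct size varies between animals, but randomisation makes an imbalance big enough to produce this ordering unlikely.

The main thing I would weigh is that the hybrid preparation differs in more than its surface. It has been extruded, it probably includes some unfused vesicles, and it contains platelet material that may carry angiogenic factors. Those could contribute to the benefit, so they limit what you can say about mechanism. They don't undermine the comparison between the two preparations as injected.

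I also considered dose, since extrusion loses material and changes particle counts. If you match numbers after extrusion, the hybrid group should receive, if anything, less stem cell material, because part of its dose comes from platelets. A hidden excess of stem cell vesicles is therefore an unlikely explanation.

You could reasonably conclude that both preparations improve cardiac function at four weeks in this model, and that the hybrid preparation does better at an equal particle dose, by about 15 points over PBS against 7. The capillary counts support better vascularisation as a contributor, although they don't prove that it caused the recovery. Your design is sound for that claim. If you also want to credit fusion or platelet-directed homing specifically, add platelet-only and unfused-mixture groups and measure cardiac uptake.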